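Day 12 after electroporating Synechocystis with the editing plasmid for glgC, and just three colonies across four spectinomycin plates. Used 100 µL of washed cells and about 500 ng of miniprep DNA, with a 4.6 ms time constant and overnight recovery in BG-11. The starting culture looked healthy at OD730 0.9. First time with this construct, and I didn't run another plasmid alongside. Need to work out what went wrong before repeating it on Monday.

My best bet is low delivery efficiency, followed by leaky nuclease killing, but I can't separate them without a control. The time constant was fine.

On Monday I'll concentrate about 50 mL of culture at OD730 0.5 to 0.8, wash three times, and use 1 to 2 µg of clean DNA per 100 µL. I'll recover for 24 hours in dim light and plate everything, running empty backbone, a nontargeting construct and no DNA alongside.

If all plasmids do poorly, I'll check the spectinomycin level and switch to conjugation. If only the backbone works, the nuclease is probably toxic, and if only glgC fails, I'll suspect premature cutting. Both call for tighter expression. For Cas9, I'd try a tight switch (theophylline riboswitch B) behind Ptrc and its leader, since simply weakening the promoter can leave too little to edit every chromosome copy.

Meanwhile, I'll keep the plates another week, then restreak and PCR the three colonies. One good clone could be enough.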